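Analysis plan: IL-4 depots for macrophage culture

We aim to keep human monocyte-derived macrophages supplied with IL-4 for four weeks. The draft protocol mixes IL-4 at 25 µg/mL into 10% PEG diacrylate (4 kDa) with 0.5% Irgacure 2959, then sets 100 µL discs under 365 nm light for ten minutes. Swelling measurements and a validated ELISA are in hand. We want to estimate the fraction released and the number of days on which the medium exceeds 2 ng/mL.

Cure the discs without IL-4 and load them afterwards by soaking. At tens of µg/mL, curing radicals probably damage or tether nearly all the cytokine, so the draft protocol could give under 2% detectable release.

Add 5% 3-sulfopropyl acrylate potassium salt to the precursor so that its negative charge slows the escape of positively charged IL-4. Cure with oxygen excluded, wash each disc in 5 mL PBS for five days at 37 °C, sterilise, and rinse three times. Soak in 500 µL of 2 µg/mL IL-4 for 24 hours at 37 °C.

Collect and replace all 2 mL of serum-containing release medium at 2, 4 and 6 hours, daily through day five, then every three days.

Uptake will be the mass offered minus that left in the soak and any rinses, corrected using a gel-free tube. Fraction released will be Σ(concentration × collected volume)/uptake. Each interval will be compared with 2 ng/mL.

Support for this design is limited to in vitro work, so late samples will be tested on macrophages against concentration-matched fresh IL-4 and blank-disc medium.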